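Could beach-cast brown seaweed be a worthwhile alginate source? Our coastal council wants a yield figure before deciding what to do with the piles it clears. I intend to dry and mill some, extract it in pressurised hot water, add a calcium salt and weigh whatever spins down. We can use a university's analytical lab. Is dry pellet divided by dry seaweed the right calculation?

Only if the pellet is essentially calcium alginate and you leave little behind. If your weed behaves like ethanol-pretreated sugar kelp, as you should be prepared for, that ratio will probably come out too high. Hot-water pellets from that kelp measure no more than about a quarter mannuronic acid, despite having little fucose, and some alginate stays in the supernatant. A low fucose reading therefore won't establish purity.

Mannuronic acid alone won't size the error either. If hydrolysis destroys some of it, or guluronic acid goes uncounted, you will miss real alginate, and if salts or extract are trapped, they will add weight. Do this once before settling on a routine:

1. Set up three precipitations with equal volumes of extract and 2% w/v CaCl₂. Keep them at 4 °C overnight and spin.
2. Split each pellet and wash one half. Determine dry mass and ash on both.
3. Save some supernatant for analysis. Add four volumes of ethanol to the rest, then collect, dry and weigh the solid.
4. Have the lab hydrolyse pellets, supernatant samples and ethanol solids, with a known alginate alongside to estimate recovery. A powder recipe to adapt is 0.3 g in 3 mL of 72% w/w sulfuric acid at 30 °C for one hour, then diluted to 4% and held at 121 °C for another.
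5. After neutralisation, ask for fucose and both uronic acids by anion-exchange chromatography with pulsed amperometric detection. The acids elute with 150 mM sodium acetate in 60 mM NaOH.

If the washed pellet passes both conditions, weigh routinely. If not, I would first try adding the yields from the two precipitates, scaling up for portions removed:

Yield (%) = 100 × precipitate dry mass × recovery-corrected mannuronic plus guluronic fraction × 0.907 ÷ dry seaweed mass.

Until the results arrive, give the council a figure labelled "CaCl₂-precipitated solids", with no comparison to purified alginate yields.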